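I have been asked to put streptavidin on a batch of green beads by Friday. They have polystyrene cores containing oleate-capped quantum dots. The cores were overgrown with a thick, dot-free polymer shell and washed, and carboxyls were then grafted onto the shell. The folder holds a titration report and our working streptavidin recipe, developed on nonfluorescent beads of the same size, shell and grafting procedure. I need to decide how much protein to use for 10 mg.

My first thought is to take the recipe from the nonfluorescent beads and scale it by mass. That assumes the two surfaces are alike, so is there any reason they would differ?

There would be if the dots had been swollen into beads that were already carboxylated, or added while the carboxylated surface was forming. Oleate-capped dots then gather at the surface and seem to block coupling sites, even though titration looks as good as ever. I would have to measure the loaded beads with a reporter that can be bound and released.

Here, though, the dots were sealed under a thick shell before any carboxyls were added. They have no access to the groups I will activate, and both kinds of bead received the same surface. The existing recipe is the right starting point, and I do not need a separate capacity assay.

1. I will resuspend the stock and use its solids content to take 10 mg. The protein required is the recipe's micrograms of streptavidin per milligram of beads, multiplied by ten.
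2. I will wash the beads into MES and activate them with fresh EDC and sulfo-NHS, keeping the recipe's concentrations and timing.
3. I will pellet them and remove the excess reagents so that the EDC does not crosslink the protein.
4. I will promptly add the streptavidin in amine-free coupling buffer and mix for the usual time.
5. I will quench, block and wash as usual, then store the beads cold and dark.
6. I will run our normal binding check with labeled biotin, choosing a label clear of the green emission and including beads treated without EDC.

The titration report can stay on file as a record of total acid groups. I will start the coupling tomorrow morning.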